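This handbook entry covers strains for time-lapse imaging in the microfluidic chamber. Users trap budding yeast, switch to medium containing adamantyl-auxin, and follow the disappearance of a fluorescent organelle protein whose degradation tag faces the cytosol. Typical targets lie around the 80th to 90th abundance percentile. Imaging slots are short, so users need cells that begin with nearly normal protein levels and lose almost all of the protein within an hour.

1. Express integrated OsTIR1(F74G) from ADH1. This moderate promoter provides ample receptor. The much stronger TDH3 will not shorten your session, and it can give dimmer cells at the start and brighter remnants at the end.

2. Image untagged cells for background B and tagged, receptor-free cells for reference N. The first untreated frame, F(0), cannot reveal prior degradation by itself. Calculate that loss as 1 − (F(0) − B)/(N − B).

3. Flow in 0.5 µM adamantyl-auxin and image at 0, 15, 30, 60, 90 and 120 minutes on the first run. Early frames matter, because about 90% can vanish by 30 minutes and over 95% by 60.

4. Report the remainder as (F(t) − B)/(F(0) − B). Image an untreated chamber too, because bleaching can mimic depletion.

5. If more than 10% persists, compare RNR1 and ADH1 before adding receptor or localisation signals, since receptor shortage is unlikely. Choose the lowest remainder with acceptable basal loss. These expectations rest on few proteins in W303, so verify them under your chamber conditions.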